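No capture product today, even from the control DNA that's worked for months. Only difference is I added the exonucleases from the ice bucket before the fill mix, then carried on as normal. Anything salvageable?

Almost certainly not from those tubes. Until the gap is filled and ligated, the probes are still linear, so the exonucleases will have digested them and attacked the template before any protected circles could form. That explains the control failing too. Extra PCR cycles or more fill mix won't rescue it, and any faint product you coaxed out would be too biased to trust.

What you can still use depends on what was kept back:

- Leftover DNA, including converted DNA if this is a bisulfite assay, is fine and lets you restart at hybridization today.
- Any hybridized reactions that never received exonuclease can go on to the fill, provided they have stayed at the hybridization temperature.
- Stocks are fine unless a tip went into them after touching exonuclease. Discard any working aliquot you are unsure about.

Repeat with your usual amounts and times, in the order of hybridization, fill and ligation, exonuclease digestion, heat inactivation and PCR. Include the control DNA and a no-template reaction. There is no reason to reoptimize, though if the samples are nearly used up, run the control alone first.

If the control fails again with the order corrected, amplify an old successful capture alongside it:

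- If the old capture amplifies, the fault is in the capture. Make fresh fill mix with new ligase buffer and dNTPs, since NAD or ATP and dilute nucleotides deteriorate, then try a new probe aliquot and fresh enzymes.
- If it also fails, replace the PCR mix and primers.

For an irreplaceable sample with nothing left, keep the tube frozen. Once the rest are working, you could try cleaning it up and recapturing with fresh probes, but expect little.

Next time, leave the exonucleases in the freezer until the fill incubation has finished, so they can't be picked up by mistake.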